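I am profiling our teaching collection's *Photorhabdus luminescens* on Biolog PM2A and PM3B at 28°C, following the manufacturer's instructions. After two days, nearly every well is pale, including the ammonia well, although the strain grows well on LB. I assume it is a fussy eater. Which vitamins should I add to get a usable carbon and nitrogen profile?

Change the base fluid first. The standard IF-0a reportedly inhibits *Photorhabdus* growth and respiration, which can resemble a vitamin deficiency. Repeat in ammonium-free M9 with dye, adding 0.05% Casamino Acids to PM2A and 20 mM mannose to PM3B. You should not need vitamins at 28°C. The pale ammonia well is unsurprising, because tested strains cannot use inorganic nitrogen, so make glutamine your positive control. As the evidence is slim, compare both fluids with matched cells and dye and both supplements in each. Fainter color in IF-0a points to the fluid.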